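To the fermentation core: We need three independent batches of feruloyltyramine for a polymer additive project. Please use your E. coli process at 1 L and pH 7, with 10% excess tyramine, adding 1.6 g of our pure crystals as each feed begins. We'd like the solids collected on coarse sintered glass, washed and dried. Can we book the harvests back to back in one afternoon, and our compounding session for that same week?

Reply: Leftover substrate is unlikely to spoil your powder, because both substrates stay dissolved at pH 7. Your dates depend more on a step that changes how the solid forms, well before anyone has to separate it. Giving a precipitate many places to grow can divide it into fine particles, which leave only narrow channels for liquid to escape.

Your crystals would be those starting places. They amount to about 5% of a batch, and broth seeded at that level readily blocks our type of filter. Small particles are the probable explanation, but that is unconfirmed, and experience is limited. One stalled harvest would hold up the other two and could cost you the compounding slot.

Please keep your crystals, and let us run all three batches unseeded. They would lower the peak in dissolved product, but you would get no extra material, and the cells' respiration would still dip. We will let the concentration climb to 1.4–2 mM and precipitation start spontaneously. Respiration should roughly halve and then return within five hours. We will filter each broth fresh through 16–40 µm glass and wash with 30–50 mL of 2% HCl. Let us time the first harvest before confirming the others, since a backlog kept beyond two days at 4 °C filters much worse.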